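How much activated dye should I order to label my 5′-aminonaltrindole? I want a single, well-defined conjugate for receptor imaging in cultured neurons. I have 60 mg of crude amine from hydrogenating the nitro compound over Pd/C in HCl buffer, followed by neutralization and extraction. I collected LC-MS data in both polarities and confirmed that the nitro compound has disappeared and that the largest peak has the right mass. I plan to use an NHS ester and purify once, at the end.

The usual approach is to treat the crude weight as pure amine and add a small excess of dye, but that assumes nothing else in the vial will couple. Reduction in HCl can produce a monochlorinated amine despite the hydrogen and palladium. It can take up dye too, leaving you with two similar conjugates that may bind differently. This has been seen only qualitatively, with the 7′ isomer, so measure your own material before ordering.

1. Open the positive-ion data. Your target is at m/z 430.21, and exchanging one hydrogen for chlorine adds 33.96, giving 464.17.

2. Look for 466.17 eluting with 464.17 in a ratio of about one to three. The pair should normally have a different retention time from the target. Do not rely on the negative-ion run, where the target's chloride adduct also gives 464/466.

3. Check for hydroxylamine at 446.21 and over-reduced material at 432.23, and confirm that the nitro ion at 460.19 is absent.

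4. If the chlorinated amine is present, remove it now, for example by preparative HPLC. Proton NMR of that fraction can test the probable site, C-1 or C-2 on the phenol ring. Expect a singlet integrating to one proton in place of the two near 6.6–6.7 ppm. The integral matters because the parent's signals can overlap.

5. Calculate the dye from the purified amine. Divide its weight in milligrams by 429.5 to get millimoles of free base, or use the salt's formula weight if you isolate a salt. Multiply by your chosen equivalents and the dye ester's molecular weight to get milligrams of dye. You have at most 0.14 mmol of amine, and a small test coupling will show what excess it needs.

When you make more, hydrogenate the free base with acetic acid in place of HCl, which removes the source of chlorine.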